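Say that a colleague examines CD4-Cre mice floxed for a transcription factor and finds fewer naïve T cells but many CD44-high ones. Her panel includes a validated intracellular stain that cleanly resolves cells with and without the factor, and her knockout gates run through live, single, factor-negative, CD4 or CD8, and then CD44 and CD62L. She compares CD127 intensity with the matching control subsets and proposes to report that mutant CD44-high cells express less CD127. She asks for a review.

Most people would start by comparing CD127 intensity between genotypes within matched subsets, one value per mouse, and that is the right analysis here.

A CD4-Cre knockout that loses naïve cells while keeping CD44-high cells can mislead when cells are called mutant simply because of the mouse they came from. The CD44-high gates of either lineage may then be full of cells that escaped deletion, and a measurement across those gates can look too much like wild type.

Her gating, however, passes through the factor-negative population before it reaches CD44. With a validated stain, every knockout cell in the comparison has individually been shown to lack the protein. Any escapees in these animals lie outside the analysis and contribute nothing to her CD127 values.

She should take the median intensity for each subset in each mouse, keep CD4 and CD8 cells separate, and apply her usual statistics. She can then report the reduction in CD127 as a property of CD44-high cells that lack the factor.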